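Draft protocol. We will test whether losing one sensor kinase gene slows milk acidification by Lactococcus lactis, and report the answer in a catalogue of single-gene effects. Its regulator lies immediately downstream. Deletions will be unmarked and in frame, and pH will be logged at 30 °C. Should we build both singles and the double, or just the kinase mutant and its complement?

Comments. Polarity on the downstream gene is the familiar worry, and the in-frame design guards against it. The smaller design does leave half a partnership in the cell, and leftovers can cause defects of their own. A lone regulator might slow acidification even if the complete system were dispensable. That misleads, however, only when one gene's loss is taken to show that the whole system is required. Your catalogue records what losing one gene does, including any mischief by its partner, so the smaller design suffices.

1. Delete the kinase gene and sequence the junction.
2. Complement it at near-native expression, giving the mutant and wild type empty vector.
3. Measure the three strains together, and report the effect of losing that gene.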